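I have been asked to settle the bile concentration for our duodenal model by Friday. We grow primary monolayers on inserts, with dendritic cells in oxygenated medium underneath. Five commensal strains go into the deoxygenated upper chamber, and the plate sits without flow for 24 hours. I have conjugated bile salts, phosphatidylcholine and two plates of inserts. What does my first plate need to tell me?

I could screen bile in sterile wells, but that might discard my best dose. Under hypoxia, bile and commensals can each destroy a monolayer that survives both together. So I will run 0, 2, 4 and 8 mM with and without bacteria, keeping dendritic cells and hypoxia throughout. Inoculated wells pass if viability and Lucifer Yellow leakage match sterile, bile-free hypoxic wells within replicate variation. I will take the passing dose nearest the fasted 4 mM, even if either component alone fails. Evidence for this protection is narrow, so I will recheck each donor and consortium.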